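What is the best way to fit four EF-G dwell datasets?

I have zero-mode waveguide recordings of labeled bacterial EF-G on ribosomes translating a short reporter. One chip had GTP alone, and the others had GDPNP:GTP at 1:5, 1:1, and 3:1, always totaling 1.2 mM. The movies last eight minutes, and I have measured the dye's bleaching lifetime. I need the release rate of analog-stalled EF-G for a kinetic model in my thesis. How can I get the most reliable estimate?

The natural first move is a global fit with one shared slow lifetime and a different amplitude for each chip. That assumes the mixture controls only how often stalls begin. It can also control when they end, because EF-G seems to change nucleotides while remaining bound. Incoming GTP permits release, while another GDPNP extends the wait. A shared lifetime could conceal a severalfold spread.

Instead, fit each chip by maximum likelihood to

p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast).

Treat visits cut off by the movie's end as censored. Subtract 1/τbleach from each fitted slow rate, since bleaching flattens the trend.

Now plot f and the corrected τslow against the ratio, using the GTP chip as your baseline. If only f rises, one release rate is reasonable. If both rise, your model needs a ratio-dependent exit. Inspect long events for dark gaps that might signal replacement of the whole protein, because nucleotide exchange is only inferred from kinetics. Also avoid fixing f to the analog fraction, since brief unproductive visits dilute it.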